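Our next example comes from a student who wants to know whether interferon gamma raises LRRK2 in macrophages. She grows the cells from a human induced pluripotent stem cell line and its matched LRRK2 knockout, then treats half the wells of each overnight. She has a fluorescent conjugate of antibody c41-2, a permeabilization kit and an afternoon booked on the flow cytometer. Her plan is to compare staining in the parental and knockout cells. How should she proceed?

She should titrate the antibody for the best separation of parental from knockout cells, then run the comparison as planned. Detection becomes a concern with wild-type mouse macrophages, which in culture carry about a fifth of the human amount and can disappear into background. That is when you order Lrrk2 BAC transgenic mice. Her macrophages are human, so she has no reason to introduce overexpression. Within each treatment, she subtracts the knockout median fluorescence from the parental median, and then compares those differences across independent cultures.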